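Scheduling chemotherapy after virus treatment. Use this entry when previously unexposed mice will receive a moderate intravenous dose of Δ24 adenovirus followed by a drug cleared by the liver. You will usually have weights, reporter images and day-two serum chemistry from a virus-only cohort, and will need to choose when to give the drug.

People usually take normal day-two enzymes to mean any slot is safe, but one sample can miss injury on either side.

1. Measure ALT, AST and LDH against vehicle at about 12 hours, because the rise accompanying capsid-associated Kupffer cell death can fade quickly.
2. Repeat at 48–72 hours, because injury linked to viral gene expression comes later and may be severe.
3. Schedule the drug only after seeing both, avoiding periods of injury.
4. Pilot the chosen slot with your vector and strain, because the pattern differs between labs.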